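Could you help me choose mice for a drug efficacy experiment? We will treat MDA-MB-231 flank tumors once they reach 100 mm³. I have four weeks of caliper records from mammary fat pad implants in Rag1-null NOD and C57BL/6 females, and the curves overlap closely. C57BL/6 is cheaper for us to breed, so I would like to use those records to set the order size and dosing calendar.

Hold the order until you have flank data. Your records support similar growth only in the fat pad, at that dose and time. With this line, backgrounds that look alike there can separate subcutaneously, where C57BL/6 tends to be restrictive. Your tumors could reach enrollment size late, upsetting both the calendar and the power calculation.

Run a pilot with age-matched females of both strains, randomized to flank or fourth fat pad. Give each 2.5 million cells from one preparation in 100 µL of phosphate-buffered saline, without Matrigel unless engraftment requires it. Concurrent fat pad groups let you distinguish a site effect from a changed cell batch.

Measure for four weeks, using length × width²/2, and compare around day 21. Model log volume against strain, site, time and their interactions, with mouse as a random effect. Test strain by site and estimate each site's strain ratio with its confidence interval.

Then take the host, calendar and variance from the flank groups. NOD is the best provisional choice, although growth varies between labs.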